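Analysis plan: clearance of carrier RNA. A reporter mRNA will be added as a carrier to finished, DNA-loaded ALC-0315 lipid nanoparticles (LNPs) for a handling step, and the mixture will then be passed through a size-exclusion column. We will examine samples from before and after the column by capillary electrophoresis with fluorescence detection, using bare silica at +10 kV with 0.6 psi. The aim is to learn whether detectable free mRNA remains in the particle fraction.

The free species here is mRNA, and the particles carry DNA. In bare silica at normal polarity, that pairing gives a free mRNA signal distinct from the particles. The species that causes trouble is free plasmid, which travels with the main particle peak, at least in qualitative traces with one plasmid. Measuring it would call for a neutral coating and reversed polarity. We are asking only about mRNA, so the planned settings suit the question.

The analysis will proceed as follows.

1. We will use a 50 µm bare silica capillary, 40 cm long and 30 cm to the detector, filled with 25 mM Tris at pH 8.0 containing 1:10,000 SYBR Green.
2. Every sample and standard will be handled with RNase-free materials and stained with 10% v/v of 1:100 SYBR Green. Staining time and injection settings will be held constant.
3. We will run a buffer blank, mRNA alone and DNA-LNPs alone at +10 kV with 0.6 psi. These runs will locate the mRNA signal and show the background at that position.
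4. We will add a dilution series of the mRNA to DNA-LNPs in column buffer. This will provide a calibration in the sample matrix and establish the lowest concentration we can reliably detect.
5. We will inject the samples from before and after the column in triplicate, integrate the mRNA signal and read its concentration from the calibration, correcting for dilution. We will not express it as a share of total fluorescence, because free RNA and packaged DNA do not give equivalent signals.

A fraction with mRNA above the detection limit will be returned for further cleanup. Otherwise, we will report no detectable free mRNA and state that limit. All runs will go ahead in bare silica at normal polarity.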